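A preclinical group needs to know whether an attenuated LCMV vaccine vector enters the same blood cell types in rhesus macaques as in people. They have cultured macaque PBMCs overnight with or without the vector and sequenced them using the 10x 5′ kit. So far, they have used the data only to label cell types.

Most people would first design viral primers, reasoning that oligo-dT cannot capture tailless arenavirus RNA. But a count requires two events, copying and assignment. Copying happens even without the tail, well enough to mark about a third of human monocytes after a day's exposure. Assignment fails whenever the reference contains only host genes. The remedy is therefore computational: annotate NP, GP, L, Z and the transgene alongside the macaque genome, realign, and tally vector-positive fractions by cell type. Macaque performance is uncertain, so pilot one exposed and unexposed pair against nucleoprotein staining.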